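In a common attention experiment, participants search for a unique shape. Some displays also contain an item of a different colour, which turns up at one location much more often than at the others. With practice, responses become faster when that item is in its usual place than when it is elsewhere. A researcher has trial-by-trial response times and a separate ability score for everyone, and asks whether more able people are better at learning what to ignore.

**1. What would a quick correlation get wrong?**

It could credit learning with an association that belongs to distractibility. Suppression (S, rare-location minus frequent-location time) tends to grow with capture (C, rare-location minus distractor-absent time), because greater capture leaves more to suppress.

**2. How are the two separated?**

Keep the distractor-absent trials and compute both scores from correct responses, dividing the rare-location trials between them. For ability Y, give intervals for rSY and for the partial correlation, (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. Hierarchical estimation is preferable, since noisy capture scores adjust incompletely. Should the association vanish, learning and distractibility remain indistinguishable.

**3. Does respectable reliability make a surviving association safe?**

No, because a small minority may produce that reliability. Fit a minimum covariance determinant estimate to odd-versus-even scores and mark outliers at a predetermined squared distance, such as 13.8. Run thousands of within-condition splits, corrected by 2r/(1+r), with and without these people, and redo both correlations. A claim about learning must survive this too. If reliability approaches zero, finding no correlation tells you almost nothing.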